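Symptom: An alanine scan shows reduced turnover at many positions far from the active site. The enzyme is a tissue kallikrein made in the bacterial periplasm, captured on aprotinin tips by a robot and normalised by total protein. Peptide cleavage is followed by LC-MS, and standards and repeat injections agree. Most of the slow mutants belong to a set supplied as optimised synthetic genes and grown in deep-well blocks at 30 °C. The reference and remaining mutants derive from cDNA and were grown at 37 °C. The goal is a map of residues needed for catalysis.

Possible cause: The map may reflect how each set was produced. For proteases that fold with difficulty, codon usage and culture temperature can displace apparent kcat severalfold in either direction. Aprotinin capture can let partly functional enzyme through, and reinjecting or recalibrating will not expose it.

Check: Make the unmutated enzyme from both gene versions at both temperatures, using several cultures for each. Any consistent gap is independent of the alanine substitutions. This check is worthwhile because the effect is documented only thinly, in another protease, and its mechanism is unconfirmed.

Remedy: Transfer the whole scan to one coding background. Run every block at the temperature that gives the reference its best specific activity, keeping host, induction and capture constant. Pool additional wells for low producers. Normalise to titrated active sites where practical, and score a position only when its effect exceeds the variation between separate preparations. Remake key mutants alongside the reference at the other temperature to verify their ratios.

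Until then: Mark comparisons between the sets as confounded. Do not align them with a scaling factor, since individual mutants can respond differently.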